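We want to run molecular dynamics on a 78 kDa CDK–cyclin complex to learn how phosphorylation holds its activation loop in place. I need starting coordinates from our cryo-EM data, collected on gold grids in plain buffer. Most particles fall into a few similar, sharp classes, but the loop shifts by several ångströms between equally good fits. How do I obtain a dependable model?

The usual response is tighter restraints or focused refinement, but neither supplies missing views. Your similar classes suggest orientation bias, so the apparent mobility could be directional blur. Tilted collection would leave gaps too.

If the angle distribution confirms this, vitrify again at 0.4 mg/mL, adding 200 µM of the short, lysine-rich cryo-EM peptide that resembles amino-terminal cyclin B1. Evidence is sparse, so judge it against untreated sample using 3D reconstructions from at least 500 movies each. Once coverage is wide and smearing disappears, collect fully and rebuild the loop before simulating.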